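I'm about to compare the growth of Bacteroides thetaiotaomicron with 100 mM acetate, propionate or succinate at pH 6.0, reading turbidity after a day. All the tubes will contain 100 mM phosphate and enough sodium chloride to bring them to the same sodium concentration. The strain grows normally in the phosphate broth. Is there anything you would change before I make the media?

Each turbidity reading arises from acid, buffer and salt acting together. Phosphate that is tolerated alone can intensify or reverse an acid's effect, so normal growth in your broth settles little.

Test all three acids and an acid-free control at 0, 10, 50 and 100 mM phosphate, using three independent cultures. Drop the sodium top-up, which raises ionic strength, a suspected but unproven cause. Divide blank-corrected readings by the control with matching phosphate. Choose the weakest buffer holding pH within 0.3 units. If ratios differ between levels, report each with its final pH.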